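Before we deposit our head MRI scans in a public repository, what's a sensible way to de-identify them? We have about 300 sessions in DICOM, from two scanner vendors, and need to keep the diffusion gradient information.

Convert to NIfTI in BIDS format with dcm2niix and deposit only that. It writes gradients to bval and bvec files and leaves most identifying headers behind. Convert first, because DICOM anonymizers can strip the private tags holding vendor gradient information.

Assign random IDs, keep the key separately, and remove dates, serial numbers and free text from sidecars and filenames. Group ages over 89. Deface structural scans with PyDeface, or use mri_reface if you want a replacement face, and inspect a rendering of each, checking diffusion images for facial coverage too.

Pilot a few sessions per vendor, run the BIDS validator and fit tensors to check directions. If DICOM is required, use RSNA CTP, retaining the diffusion tags, and deface separately. Confirm that consent covers public release, and otherwise use controlled access.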